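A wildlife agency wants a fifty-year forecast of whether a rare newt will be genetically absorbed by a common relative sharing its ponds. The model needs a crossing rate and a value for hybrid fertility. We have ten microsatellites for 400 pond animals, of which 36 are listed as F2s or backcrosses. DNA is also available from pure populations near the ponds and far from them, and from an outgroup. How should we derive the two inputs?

Both inputs depend on the hybrids being real, so start with how an animal gets listed. It may have mixed ancestry, or it may be pure and carry lengths that repeated mutation has produced in both species. Ten loci cannot always distinguish these cases.

Let h be the true hybrid fraction, s the chance of detecting a hybrid, and f the chance of miscalling a pure newt. The expected listed fraction is

p = hs + (1 − h)f.

With no hybrids, p = f. NewHybrids can have an f of roughly 0.1 on such panels, and your p is 0.09. The forecast could therefore predict absorption entirely from error. That rough rate comes from scant evidence, so proceed as follows.

1. Build references from the nearby and remote pure populations of both newts.
2. Simulate parentals, F1s, F2s and backcrosses, and classify them exactly as before. Take f from the parentals. If 36 is compatible with 400 × f, allowing for sampling error and uncertainty in f, then h may be zero.
3. Check each candidate in Structure with K = 2. Unsupported calls remain undecided, because Structure misses some hybrids.
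4. Reanalyze subsets, and include and omit the references. Do not rely on labels that switch.
5. Type candidates and references at thousands of SNPs. Look for mixed ancestry and intermediate positions on the principal component dividing the species.
6. A forecast needs present gene flow, so compute D = (ABBA − BABA)/(ABBA + BABA) for remote rare newts, pond rare newts, pond common newts and the outgroup, in that order. ABBA counts derived alleles shared by the second and third, and BABA those shared by the first and third. Use a block jackknife for significance. Current local exchange predicts positive D, whereas similar sharing suggests old exchange or none.

Derive neither input from unconfirmed labels, since a false F2 says nothing about fertility. If SNPs show no admixture in shared ponds, model strong isolation.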